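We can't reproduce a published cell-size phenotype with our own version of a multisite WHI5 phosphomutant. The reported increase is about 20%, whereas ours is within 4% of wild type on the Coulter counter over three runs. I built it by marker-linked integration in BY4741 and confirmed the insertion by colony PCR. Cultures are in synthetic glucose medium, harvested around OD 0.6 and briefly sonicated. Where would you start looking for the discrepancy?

I'd start by sequencing the whole integrated WHI5 allele. Recombination can bring in the marker while leaving distant sites wild type, and colony PCR won't reveal that. If any are missing, screen more transformants or integrate into a complete whi5 deletion, which removes the internal homology.

If it's correct, compare your strain with the paper's for exact sites, tag, promoter, copy number and background. Look especially for a second mutation, since Whi5 phosphosite mutants can have little effect unless Swi6 sites are also mutated.

Then match their medium and harvest at OD 0.1 to 0.3 after about ten doublings in log phase. Compare median volumes, as 20% in volume is only 6% in diameter, and include whi5Δ as a small-cell control. If the gap persists, request their strain and run both together.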